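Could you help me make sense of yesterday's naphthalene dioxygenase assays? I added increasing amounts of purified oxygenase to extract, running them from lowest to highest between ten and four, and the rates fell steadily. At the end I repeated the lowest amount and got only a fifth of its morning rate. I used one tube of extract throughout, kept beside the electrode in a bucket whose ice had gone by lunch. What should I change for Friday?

Your extract most likely died as it warmed. The lowest amount lost 80% of its rate with no change in recipe, and because you ran the series in ascending order, more oxygenase always coincided with older extract. Yesterday's data therefore can't tell you whether the oxygenase helps or inhibits. The extract supplies the reductase and ferredoxin, and the reductase is particularly labile.

For Friday, start with fresh extract or an untouched frozen stock and divide it into small aliquots. Snap-freeze them and thaw one for every few runs, after checking that activity survives a thaw. Otherwise, keep them buried in ice in a lidded box, away from the stirrer and water bath, and top it up at midday. Keep the oxygenase cold too, and make NADH that morning in slightly alkaline buffer.

Run the amounts in shuffled order, including extract alone, then repeat them in a different order. Put in the same reference assay at the start, every fourth run and at the end. If it drops by more than about 15%, change aliquots before continuing. Five amounts in duplicate, with everything prepared beforehand, should shorten the session considerably. Record the background oxygen uptake with NADH before adding naphthalene, and subtract it each time.

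If the reference still falls, replace one thing at a time: extract, NADH, oxygenase, then naphthalene stock, which should stay tightly capped because it is volatile. Whichever restores the rate is your culprit. If none does, recheck the electrode in air-saturated buffer at assay temperature and inspect the membrane. That calibration is worth repeating at lunchtime anyway.

Should the reference hold steady while rates still fall with more oxygenase, you have a real effect, probably too little ferredoxin or reductase for the amount added. In that case, work at lower amounts or supplement those partners, starting with ferredoxin.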